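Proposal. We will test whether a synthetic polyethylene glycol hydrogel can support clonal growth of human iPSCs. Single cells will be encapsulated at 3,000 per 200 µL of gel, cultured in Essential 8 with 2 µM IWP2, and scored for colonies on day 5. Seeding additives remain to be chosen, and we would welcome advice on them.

Review. You will be judging a material by how cells perform in a pared-down medium. Where basic fuel is present but some supporting component is scarce, output falls, and the thing under test is held responsible. Isolated mouse muscle offers a warning: stretching it gives no detectable rise in protein synthesis in simple buffer, but does in complete medium, possibly because that is more nourishing.

Here the lean bath is Essential 8, which contains no albumin. Colony counts could run low, and you might reject a serviceable hydrogel.

The default additive would be Y-27632, but for single human pluripotent cells sparsely embedded in Matrigel it can be insufficient by itself. With albumin as well, survival can reach roughly that given by 10% CloneR. The mechanism is unknown and other groups' results are inconsistent, so treat this as a possibility to test in your gel.

Please pilot 1% serum albumin (100 mg per 10 mL, filter-sterilised) with 10 µM Y-27632, retaining IWP2 and withdrawing albumin at 24 hours. Compare it in triplicate with Y-27632 alone and with CloneR, in both your hydrogel and Matrigel. Adopt the combination if it improves the day 5 count.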